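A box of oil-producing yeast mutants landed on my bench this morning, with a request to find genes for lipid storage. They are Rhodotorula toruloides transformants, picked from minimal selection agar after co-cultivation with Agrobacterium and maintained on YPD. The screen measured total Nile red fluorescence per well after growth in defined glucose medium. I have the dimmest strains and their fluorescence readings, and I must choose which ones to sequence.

A dim well might simply contain few cells, so sequencing the dimmest first could lead me to nutritional genes. Minimal selection does not exclude that outcome. Background yeast and bacteria might have supported deficient transformants, although that remains a hypothesis, and YPD would have sustained them afterwards. Nearly every such mutant would then look dim in defined medium, making a rarity in the library much commoner in my box.

The decisive test is growth in isolation. I will streak to single colonies on YPD, check for bacteria, wash the cells, and spot equal numbers well apart on YPD, antibiotic-free selection agar and screening medium, with the parent included. Strains that thrive only on YPD are candidate auxotrophs, while those weak everywhere probably have general defects. Alternative carbon sources will help expose utilization defects.

I will give candidates amino acids, vitamins and nucleobases, pooled and then individually, and remeasure biomass and fluorescence. If one nutrient restores both, I will count that hit as nutritional. Strains that stay dim at normal biomass get sequenced first, followed by complementation.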